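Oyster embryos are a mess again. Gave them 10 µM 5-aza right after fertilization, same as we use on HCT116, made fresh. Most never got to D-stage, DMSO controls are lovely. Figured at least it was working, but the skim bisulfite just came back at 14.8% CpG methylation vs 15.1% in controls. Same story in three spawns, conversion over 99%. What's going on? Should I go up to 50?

Don't go to 50. This looks like toxicity without useful demethylation. Cytidine analogs transfer unreliably from mammalian cells to invertebrate embryos, and even between related species. Assuming your 5-aza is azacitidine, most of it enters RNA and disrupts translation, so abnormal embryos aren't evidence that it worked. What reaches DNA traps DNMT1 as damaging adducts, and arrested embryos stop the replication needed to dilute methylation. If it's decitabine, those adducts are the main suspect.

I'd switch to GSK-3484862, a non-nucleoside DNMT1 inhibitor that avoids those adducts, though it needs a pilot in oysters. Try 0.3, 1, 5 and 10 µM from fertilization, with matched DMSO at 0.1% or less. Run zebularine alongside at 10, 25, 50 and 100 µM, since it can demethylate modestly where azacitidine fails, though it too may be toxic. Collect embryos at about 6 hours, then score D-stage yield and collect again at 24 hours. Sequence normal and abnormal larvae separately, because sampling only swimmers can hide an effect.

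Meanwhile, recalculate methylation in your existing reads across gene bodies that are heavily methylated in controls. That is more sensitive than the global average, though I wouldn't expect a large hidden loss.

Go forward with a compound and dose that reproducibly lower methylation while sparing development. The loss may be small, so use the pilot to decide how many spawns you need. If neither drug works, try DNMT1 knockdown, bearing in mind that maternal protein may delay the effect. Don't interpret the current defects as a methylation phenotype.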